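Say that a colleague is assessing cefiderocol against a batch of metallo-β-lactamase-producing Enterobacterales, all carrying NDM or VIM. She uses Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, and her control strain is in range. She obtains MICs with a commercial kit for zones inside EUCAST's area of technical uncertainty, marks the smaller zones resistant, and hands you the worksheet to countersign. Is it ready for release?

The worksheet is not ready, because the isolates with the smallest zones also need MICs. Her approach sounds sensible, but in these organisms, on these materials, disagreement between the methods extends below the uncertain range. Roughly three in four of the isolates she marked resistant can be expected to test susceptible by commercial microdilution. An acceptable control zone does not rule this out.

Her clearly susceptible results and completed MICs can stay. Ask her to change each disc-only resistant entry to pending, without switching any to susceptible, since some will be resistant by both tests.

She should then run all of those isolates in iron-depleted, cation-adjusted Mueller-Hinton broth or a validated kit, including E. coli ATCC 25922 and following the kit's reading instructions if she uses one. After checking the current EUCAST breakpoint, she should assign susceptible at 2 mg/L or less and resistant above it. Any isolate she cannot test should be referred.

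Countersign once every result that was resistant or uncertain by disc has an MIC beside it.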